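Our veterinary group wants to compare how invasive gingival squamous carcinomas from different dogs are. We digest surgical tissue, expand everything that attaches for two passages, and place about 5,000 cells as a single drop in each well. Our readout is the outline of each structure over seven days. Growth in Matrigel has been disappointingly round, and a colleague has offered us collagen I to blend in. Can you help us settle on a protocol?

Expanding everything that attaches means you have probably kept each dog's fibroblasts. Crowded into one drop, they can contract a collagen blend until it fails, typically near the fifth day. Your comparison could then reflect stromal pulling as much as invasion.

Decline the collagen and use only Matrigel, at 4 mg/mL. Set 30 µL per well for two hours, then deposit your cells on top in 5 µL. Encourage outgrowth by feeding one part complete Endothelial Cell Growth Medium 2 to one part conditioned medium. Obtain the latter from tumour fibroblasts at 80–90% confluence in DMEM/F12 with 10% fetal bovine serum, then centrifuge, filter at 0.22 µm and keep at −80°C. Use one pool for all dogs, and compare area and perimeter²/(4π × area), which rises as outlines become irregular.

This approach comes from limited work with human tumours, so treat its use in dogs as unproven. Pilot every isolate for the whole week, looking for gel pulling away and cells spreading underneath. Check with canine-reactive E-cadherin and vimentin antibodies that both populations persist, excluding double-positive cells from fibroblast counts.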